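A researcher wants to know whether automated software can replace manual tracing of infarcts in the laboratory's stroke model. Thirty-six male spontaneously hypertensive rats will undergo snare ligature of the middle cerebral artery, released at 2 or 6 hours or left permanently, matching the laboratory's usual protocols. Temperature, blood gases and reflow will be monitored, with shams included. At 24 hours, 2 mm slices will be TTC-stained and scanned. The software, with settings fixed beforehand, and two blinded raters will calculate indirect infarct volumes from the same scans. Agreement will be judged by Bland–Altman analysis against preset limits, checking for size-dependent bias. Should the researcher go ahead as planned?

The quantity being tested is the difference between software and human measurements of the same scans. The task is to decide whether close agreement could arise for some reason other than the software being an adequate substitute.

First, both methods could share an error. TTC reports dehydrogenase activity, so pale tissue is an imperfect guide to cell death, and normal white matter also stains weakly. However, 24 hours is a suitable time for clear demarcation, and any limitation of the stain already applies to manual tracing. If the software alone mistakes corpus callosum for infarct, the shams and the paired differences will reveal it. Swelling and the 2 mm slice thickness likewise affect both methods, which use the same indirect calculation.

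Second, agreement could look good because the lesions are all easy. Spontaneously hypertensive rats have poor collateral flow and tend to develop large, consistent cortical infarcts, so the 6 hour and permanent groups may be very similar. That would matter for a claim about small, patchy lesions in other models. Here the three occlusions are the ones the laboratory actually uses, the 2 hour group includes reperfused tissue, and size-dependent bias is being examined. The sample therefore represents the intended workload.

Third, the software could have been adjusted to resemble the raters, or the raters influenced by its outlines. Fixed settings and blinding close both routes, and having two raters shows how much people disagree with each other, which gives the software's error a fair benchmark.

Finally, a small sample could flatter the result by chance. With about 36 animals, each limit of agreement has a 95% uncertainty of roughly 0.6 standard deviations of the differences in either direction. That is enough to separate a clearly acceptable method from a clearly poor one.

The researcher should go ahead as planned. Confidence is high that this design can establish whether the software can replace manual tracing for this laboratory's model and staining procedure.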